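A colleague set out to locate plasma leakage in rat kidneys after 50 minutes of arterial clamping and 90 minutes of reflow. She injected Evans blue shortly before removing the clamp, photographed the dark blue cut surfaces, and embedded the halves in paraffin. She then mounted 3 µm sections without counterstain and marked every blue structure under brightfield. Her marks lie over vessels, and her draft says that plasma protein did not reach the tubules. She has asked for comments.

The slides cannot support that conclusion. In this preparation, Evans blue remains visible in vessels and their red cells, while dye that escaped with protein can go unseen. Skipping the counterstain does not rescue it. Her tubules could be full of albumin, and the dark cut surfaces already point to a leak.

She should recut the blocks and immunostain for albumin, titrating until nonischemic kidney shows only faint vascular staining and small tubular droplets. With peroxidase detection, she needs a quenching step plus no-primary and chromogen-only slides of injured tissue, because trapped red cells and heme casts can mimic signal. She should then report the percentage of tubules with stained lumens or diffusely stained cytoplasm in each zone, including the corticomedullary boundary. Vessel contents and reabsorption droplets do not count.

Her existing map is worth keeping as a record of reperfusion. Blue red cells arrived after the injection, and swollen vessels packed with them suggest trapping. Unstained capillaries suggest failed reflow and reveal nothing about whether their walls were intact.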